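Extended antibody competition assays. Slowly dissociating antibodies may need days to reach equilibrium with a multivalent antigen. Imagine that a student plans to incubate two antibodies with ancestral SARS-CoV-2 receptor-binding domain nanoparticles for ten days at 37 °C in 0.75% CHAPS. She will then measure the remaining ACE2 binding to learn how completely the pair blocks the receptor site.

A quick reading would credit the antibodies with binding lost through heat. In this buffer, at least one scaffolded form of the domain melts near 37 °C, some twelve degrees below its reported 49 °C, and its particles start losing activity within a week. They remain intact for four weeks at 22–27 °C or under refrigeration.

The detergent's responsibility is unconfirmed, and laboratories' experience with detergents varies. The student should therefore melt her own batch with and without CHAPS, verify that unfolding in CHAPS starts above 25 °C, and run the competition at 25 °C.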